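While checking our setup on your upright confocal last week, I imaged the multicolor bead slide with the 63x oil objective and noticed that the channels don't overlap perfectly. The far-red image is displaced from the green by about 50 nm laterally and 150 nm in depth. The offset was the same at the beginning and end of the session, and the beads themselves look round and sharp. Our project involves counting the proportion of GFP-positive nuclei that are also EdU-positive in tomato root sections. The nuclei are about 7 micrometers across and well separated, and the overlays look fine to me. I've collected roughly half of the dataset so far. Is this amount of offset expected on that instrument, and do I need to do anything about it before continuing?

Yes, that offset is normal for a 63x oil objective, and you don't need to correct it. Even well-corrected optics focus green and far-red light slightly differently, especially in depth. Round, sharp beads and a stable offset are what you'd expect from a healthy system.

The shift is under 1% of a nuclear diameter laterally and about 2% axially, so it won't change which of your well-separated nuclei score as double positive. The data you've already collected are fine, and you can finish with the same settings and scoring criteria.

Keep the bead images with the dataset as a record of the check. Channel registration would only matter if you later compared much smaller structures, such as replication foci within a nucleus.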